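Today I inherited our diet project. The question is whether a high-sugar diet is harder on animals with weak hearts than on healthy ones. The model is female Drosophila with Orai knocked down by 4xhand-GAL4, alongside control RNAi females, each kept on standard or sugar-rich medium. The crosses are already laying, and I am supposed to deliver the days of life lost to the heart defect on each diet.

I need to think about where else this driver acts. It reaches the wing hearts, which is probably why Orai knockdown spoils the wings. Ragged wings may glue a fly to the medium, and my two foods could differ in stickiness. I could mistake that for sugar harming a weak heart, and my normal-winged controls would never reveal it.

So all four groups will lose both wings on the day they eclose. I will log any damage first, keep the flies regardless, and cut near the hinge with equal, short CO₂ exposures. For each diet, I will take the clipped control median minus the clipped knockdown median from Kaplan–Meier curves, then compare those deficits across at least three independent cohorts. Nothing here requires flight or courtship.

In males, leaving wings on can make the loss look some 2.5 times larger. Even that is provisional, and I cannot assume it for females on sugar, so I will keep intact groups on both foods. I will also order tinC-GAL4. It leaves wings alone, and a real cardiac interaction with diet should appear with it too.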